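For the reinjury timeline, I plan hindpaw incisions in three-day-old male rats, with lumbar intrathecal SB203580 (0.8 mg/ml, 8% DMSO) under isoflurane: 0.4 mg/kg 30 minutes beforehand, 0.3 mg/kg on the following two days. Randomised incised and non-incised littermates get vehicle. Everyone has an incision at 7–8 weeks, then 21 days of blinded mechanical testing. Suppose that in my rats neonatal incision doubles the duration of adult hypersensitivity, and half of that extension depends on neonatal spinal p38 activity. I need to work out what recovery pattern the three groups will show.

Let's call the recovery time without neonatal injury T. Neonatal incision makes it 2T, so the extension is T, and removing half of that leaves 1.5T. Before drawing those curves, we should check that the treatment can deliver this in a pup.

Intrathecal dosing was developed in adults, and relies on a volume small enough to stay mainly around the cord. Here 0.4 mg/kg at 0.8 mg/ml is 0.5 µl per gram, or roughly 4 to 5 µl per pup, with less on later days. That is a reasonable neonatal volume. Some rostral spread is possible, but the lumbar cord should be well exposed, and the schedule covers the injury and the early days of signalling that follow it.

Next we ask whether the developing cord tolerates it. Neuronal loss from needle, solvent or drug could alter adult thresholds, but it would have to be substantial and greater in the drug group to mimic protection. Each injection contains at most about 0.4 µl of DMSO, which is then diluted in spinal fluid, and all groups share the solvent, punctures and anaesthesia. That leaves toxicity from the inhibitor itself, which we have little reason to expect from brief p38 inhibition. Normal gait and adult baselines comparable to those of the vehicle groups would be reassuring.

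So we draw all three groups becoming hypersensitive after the adult incision, when the drug is long gone. The neonatally non-incised vehicle group recovers first, at T, the incised SB203580 group next, at about 1.5T, and the incised vehicle group last, at 2T. If T is roughly ten days, that means days 10, 15 and 20, with incomplete inhibition moving the middle curve somewhat later. We should test frequently through the second and third weeks, and record any rat still hypersensitive on day 21 as not yet recovered.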